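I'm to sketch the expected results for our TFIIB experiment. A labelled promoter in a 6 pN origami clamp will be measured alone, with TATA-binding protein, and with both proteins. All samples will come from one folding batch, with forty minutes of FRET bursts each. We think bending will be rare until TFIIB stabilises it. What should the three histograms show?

Variation in folding won't confuse the comparison, since there's just one batch. However, my DNA is never seen apart from its frame. Anything that frame and protein generate only together will be absent from the first sample, and will look like a protein-induced shape in the others.

With these proteins on origami, that means density around 0.4–0.5, cause unknown. I'll sketch one peak first, then a middle hump in both protein samples, with the bent peak growing if TFIIB helps. Calling the hump bent would raise the weaker condition most, shrinking TFIIB's apparent effect.

I still need to verify the assignment for our construct. I'll repeat all three conditions on the free labelled duplex and on a cut-spring clamp, with everything else matched. If the hump is origami-only and indifferent to force and TFIIB, I'll give it the same fixed area in each normalised protein histogram, and compare conditions using only the bent and unbent areas.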